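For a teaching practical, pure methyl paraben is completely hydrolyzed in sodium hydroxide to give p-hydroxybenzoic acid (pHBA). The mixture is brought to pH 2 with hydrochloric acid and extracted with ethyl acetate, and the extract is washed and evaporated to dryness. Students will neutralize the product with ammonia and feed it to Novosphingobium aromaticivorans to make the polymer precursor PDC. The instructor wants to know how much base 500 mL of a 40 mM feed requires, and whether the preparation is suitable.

Extracting at pH 2 and neutralizing the residue falls short when the starting mixture contains other extractable acids, as alkaline biomass liquor does. Every acid group consumes base, so:

Ammonium per pHBA = 1 + (other acid equivalents ÷ moles of pHBA)

With wood liquor, this ratio can reach about four and make the feed inhibitory. That is the reason for extracting such liquor at pH 5.5 and back-extracting into water.

Here the starting material is pure methyl paraben, whose hydrolysis yields only pHBA and methanol. Methanol consumes no base and is lost during washing and drying, while salt and hydrochloric acid leave with the water. The second term is effectively zero, so the ratio is one and the ordinary workup is suitable.

The base required is 0.500 L × 40 mmol/L = 20 mmol of ammonia. A tentative 0.6 extra per pHBA for pH control brings ammonium to 40 × 1.6 = 64 mM, within the approximate 100 mM ceiling. The class can proceed, dosing gradually so that culture pHBA remains under 20 mM.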